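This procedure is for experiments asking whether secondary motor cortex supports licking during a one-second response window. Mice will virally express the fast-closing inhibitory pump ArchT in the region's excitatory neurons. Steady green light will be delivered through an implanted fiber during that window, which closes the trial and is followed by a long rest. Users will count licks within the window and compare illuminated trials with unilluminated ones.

1. **Confirm the construct in the animal's record.** Slow pulsing is called for when ChrimsonR excites GABAergic cells in this cortex, because fast trains leave inhibition that can enter a later epoch. ArchT inhibits the expressing neurons directly, so the 10 Hz setting from those experiments does not apply.
2. **Set the laser to continuous output.** Suppression lasts only while photocurrent flows. This opsin shuts off quickly, and cells would fire in the dark gaps of a sparse train.
3. **Measure power at the patch cable tip.** Use the level validated for this construct, so that each session delivers enough light without needless heating.
4. **Illuminate the full response window.** Every scored lick then occurs under light. Only the rest period follows, leaving no later epoch whose deficit could be misassigned.
5. **Interleave light and no-light trials at random.** This spreads changes in thirst and motivation evenly across conditions.
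6. **Compare lick counts within each mouse.** Animals differ in baseline licking, so use each as its own control, and keep the light continuous for the whole cohort.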